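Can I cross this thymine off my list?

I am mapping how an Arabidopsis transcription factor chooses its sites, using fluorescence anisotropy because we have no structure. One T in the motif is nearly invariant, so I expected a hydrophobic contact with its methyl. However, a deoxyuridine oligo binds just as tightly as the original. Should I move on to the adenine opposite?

Keep it on the list. Your comparison assumes that the protein holds both oligos the same way, but losing a methyl can allow a distortion that seems to repay the energy lost. The evidence for this is thin, so test it on your own protein.

Make roughly 60-base-pair duplexes with T:A, U:A, C:G and 5-methyl-C:G there, and titrate all four in replicate. The key number is RT ln[Kd(C)/Kd(5-methyl-C)], where RT is 0.59 kcal/mol at 25 °C. Fivefold tighter binding on methylation would mean about 1 kcal/mol.

Then label one end of one strand and digest the T, U and methylcytosine duplexes with DNase I, with no protein and with saturating protein. Compare the naked DNA first. Any uracil difference that emerges only on binding means your Kd belongs to an altered complex.

Methylcytosine rescue with normal cleavage supports methyl recognition, though possibly through DNA shape. If neither cytosine duplex binds specifically, the question stays open. Move on if both comparisons are flat, binding remains specific and the footprints agree.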